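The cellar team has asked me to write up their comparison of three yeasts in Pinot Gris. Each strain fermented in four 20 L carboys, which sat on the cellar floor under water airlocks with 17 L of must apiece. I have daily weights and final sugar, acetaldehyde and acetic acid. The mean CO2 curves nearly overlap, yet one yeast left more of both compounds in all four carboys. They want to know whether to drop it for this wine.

My first step is to check the vessel, fill and agitation before blaming the yeast. Similar curves with different chemistry would worry me in shaken, needle-vented 10 mL vials. There, shaking makes replicates less consistent, probably through oxygen entry. A shaken 5 mL fill usually yields less acetic acid, but a shaken 3 mL fill yields acetic acid and acetaldehyde far in excess of normal wine, while its mean CO2 curve follows larger shaken vessels. For such vials I would choose 5 mL at rest, the most repeatable setup tested, and check it with a pilot because labs disagree.

These were well-filled carboys sitting under airlocks, so that source of aeration is absent. I can analyze them normally.

I will confirm that sugar is below 1.5 g/L, treat each carboy as one replicate, and estimate strain differences with confidence intervals. I will then compare the concentrations with typical wine, roughly 20–80 mg/L acetaldehyde and 0.2–0.6 g/L acetic acid. If the excess is clear and matters for this style, I will recommend dropping that yeast.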